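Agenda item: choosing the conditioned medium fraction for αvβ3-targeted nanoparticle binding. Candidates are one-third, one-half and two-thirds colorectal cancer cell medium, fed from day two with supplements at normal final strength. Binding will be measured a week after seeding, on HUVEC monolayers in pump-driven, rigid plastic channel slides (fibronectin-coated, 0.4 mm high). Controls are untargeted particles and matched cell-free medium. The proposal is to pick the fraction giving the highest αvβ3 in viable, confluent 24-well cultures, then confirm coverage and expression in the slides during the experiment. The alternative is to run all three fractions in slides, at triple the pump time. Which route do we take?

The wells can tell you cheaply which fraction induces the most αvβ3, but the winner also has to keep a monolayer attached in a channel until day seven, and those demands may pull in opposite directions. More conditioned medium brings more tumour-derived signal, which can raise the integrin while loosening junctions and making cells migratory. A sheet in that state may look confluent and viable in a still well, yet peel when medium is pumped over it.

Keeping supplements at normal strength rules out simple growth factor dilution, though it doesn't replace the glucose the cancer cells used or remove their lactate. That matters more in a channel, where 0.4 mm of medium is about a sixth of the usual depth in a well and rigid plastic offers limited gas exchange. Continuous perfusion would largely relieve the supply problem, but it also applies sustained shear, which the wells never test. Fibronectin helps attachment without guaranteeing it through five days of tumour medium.

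Is there anything in these slides, though, that makes a healthy well culture a poor guide? In both formats the cells form a flat sheet on rigid plastic. There is no gel for them to contract or pull away from the walls, and they don't have to build the passage that the medium flows through. The moulded channel and the pump provide flow at any fraction, and that flow renews the medium. HUVECs on fibronectin are routinely kept under shear, and a fraction harsh enough to kill or thin the layer would already fail the viability and confluence requirement.

Shear could still shift expression somewhat, but the experiment needs an intact layer with ample target, which doesn't require the exact optimum. Coverage and αvβ3 will both be confirmed in the slides, so an unexpected loss would not be mistaken for a result about the particles. At worst it would cost a repeat, whereas running every fraction is certain to triple the pump time.

Take the proposed route. Choose the fraction giving the highest αvβ3 in viable, confluent 24-well cultures, and confirm coverage and expression during the binding experiment.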